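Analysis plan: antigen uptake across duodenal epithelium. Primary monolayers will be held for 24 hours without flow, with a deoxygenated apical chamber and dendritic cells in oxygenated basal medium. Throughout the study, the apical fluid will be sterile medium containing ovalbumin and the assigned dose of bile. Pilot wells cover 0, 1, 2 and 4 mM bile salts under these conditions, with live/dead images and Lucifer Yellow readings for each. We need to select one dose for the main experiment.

We will use an ordinary tolerance analysis. Such an analysis can mislead when the final culture contains live commensals, because bile and bacteria can offset each other's damage under hypoxia, and sterile wells then misrepresent the experiment. Our apical fluid stays sterile throughout. The pilot therefore already represents the final culture, and damage from bile counts against the dose.

For each well, we will calculate the dead-cell fraction and the permeability, which equals basal volume × basal dye concentration / (area × time × apical dye concentration). Appearance by brightfield will not count as evidence of survival, since a dead sheet can look continuous.

Each dose will be compared with the 0 mM wells, using margins set from replicate variation. We will reject any dose that exceeds either margin and select the remaining one closest to the fasted level of about 4 mM. If 4 mM fails, we will take the lower passing dose and report that it falls below that level. The selection will be confirmed for each donor.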